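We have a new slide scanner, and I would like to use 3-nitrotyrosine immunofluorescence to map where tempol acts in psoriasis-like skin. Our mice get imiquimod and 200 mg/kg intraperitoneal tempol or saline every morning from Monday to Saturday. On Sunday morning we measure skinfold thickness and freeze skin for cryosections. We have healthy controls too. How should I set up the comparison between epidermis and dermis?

Add a Sunday injection and euthanize each mouse 30 minutes later. Tempol lowers skin 3-nitrotyrosine only temporarily, and by 24 hours the level is back to that of untreated disease, even when the skin is doing better. Your scanner detects the same modification as a blot, so your present schedule could show no effect in either layer.

Measure skinfolds before that injection. Give the controls saline on the same timetable, space the animals to allow for dissection, and hold the delay since imiquimod constant. Embed and freeze immediately. If an acute dose could affect other assays, use a dedicated cohort collected after Saturday's injection. Keep tempol and saline groups at 24 hours if you also want to examine persistence.

Stain all groups together, include a no-primary control, and use fixed exposure settings. Measure background-subtracted intensity in each layer, averaging by mouse. Check that disease increases staining before testing tempol against saline.

The timing rests on limited blot evidence, and the peak is unknown, so try early, intermediate and pre-dose sections first. Put the interval in your figure legend.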